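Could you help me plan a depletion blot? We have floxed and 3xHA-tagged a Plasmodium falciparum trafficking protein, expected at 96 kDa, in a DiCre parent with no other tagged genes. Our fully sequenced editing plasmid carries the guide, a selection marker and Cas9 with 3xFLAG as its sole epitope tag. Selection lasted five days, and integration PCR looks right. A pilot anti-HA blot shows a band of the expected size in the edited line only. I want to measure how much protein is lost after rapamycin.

A band of this size needs extra care when Cas9 itself carries HA, as it does in many pDC2-type plasmids. That enzyme can persist and appear at about 168 kDa, with a presumed fragment near 95 kDa, and a parental lane cannot reveal either. Your Cas9 carries only FLAG, so it will not contribute to an anti-HA signal. The ordinary comparison will do.

1. Synchronise the edited line and its parent. Split the edited rings between your usual rapamycin treatment and an equal volume of DMSO, then wash and return them to culture.

2. Harvest when the protein is normally abundant. Check smears first, because a developmental delay could lower the signal without any direct depletion.

3. Keep part of each sample for genomic DNA, and test for both the excised and the intact locus by PCR.

4. Release the remaining parasites with saponin, wash them in cold buffer with protease inhibitors and prepare lysates. Load equal parasite numbers from the parent, DMSO and rapamycin cultures. Include twofold dilutions of the DMSO lysate to establish the linear range and detection limit.

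5. Transfer, record a total-protein stain or probe a loading control, and detect HA. Use an unsaturated image of the whole membrane.

6. Measure the 96 kDa band that is absent from the parent. Subtract local background and divide by the loading signal. Calculate percentage depletion as 100 × (1 − normalised rapamycin signal / normalised DMSO signal).

7. Repeat with independently treated cultures and report the spread. If the band vanishes, report it as below your detection limit.

You can read any remaining specific band as your protein. If PCR still detects the intact locus, suspect incomplete excision. If excision looks complete, protein made earlier may be lingering, so sample later.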